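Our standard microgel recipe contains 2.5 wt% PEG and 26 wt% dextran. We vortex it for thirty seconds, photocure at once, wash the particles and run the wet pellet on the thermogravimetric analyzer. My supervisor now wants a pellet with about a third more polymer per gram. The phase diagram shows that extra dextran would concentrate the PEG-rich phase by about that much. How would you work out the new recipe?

Pellets from freshly vortexed, immediately cured mixtures have a polymer content that tracks the PEG in the whole tube. The likely reason is that agitation partly homogenizes the phases before they gel. Extra dextran moves the equilibrium endpoint, but will probably leave your pellet about where it is.

Add PEG, and expect to need more than a third extra, since the response is less than proportional. Prepare 2.5, 3.8 and 5.2 wt%, keeping each mixture comfortably two-phase with the dextran-rich phase in excess. Use the same brief interval before illumination, as prolonged standing increases polymer content and can eventually cost you the pellet.

Wash, swell and pack all samples alike. Divide the mass lost at about 350–425 °C by the wet mass, then fit polymer fraction = a + b × overall PEG. Your new concentration is (target − a)/b, provided it falls within the calibrated range.

The mixing explanation is inferred, so include an extra-dextran batch at 2.5% PEG, which should resemble your standard. Its stiffness may still differ, because that also depends on phase volume ratio.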